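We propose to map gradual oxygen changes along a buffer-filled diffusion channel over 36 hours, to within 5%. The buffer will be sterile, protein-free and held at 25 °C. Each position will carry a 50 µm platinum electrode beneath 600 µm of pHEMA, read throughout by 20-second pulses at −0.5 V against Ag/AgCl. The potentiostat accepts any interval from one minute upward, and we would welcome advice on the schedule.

Reviewers will ask about biofouling, but sterile buffer without protein answers them.

The harder issue is that one set of sensors must supply every reading, by a method that drives chemistry within them. In such measurements there are two things to recover, the sample and the instrument, and the second may not recover at all. Each extra data point then costs some accuracy in all the later ones.

Oxygen diffuses back within minutes, which makes a short interval tempting. Yet these electrodes gain roughly 65% in current per day when pulsed every 2 minutes, conceivably because reactive intermediates modify the polymer. Since they gain unequally, your map would acquire both a false rise and false gradients.

I recommend deriving the schedule from a limit on total pulses. Taking 0.1% per pulse as a starting estimate, 5% allows 50 pulses in 2,160 minutes, or one about every 43 minutes. Specify 60 minutes to leave a margin. Because that estimate is approximate and your run exceeds a day, add a 36-hour pilot with at least three sensors at constant oxygen and temperature. Regress the mean magnitude from each pulse's last 5 seconds against time, and lengthen the interval if drift or spread exceeds your tolerance.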